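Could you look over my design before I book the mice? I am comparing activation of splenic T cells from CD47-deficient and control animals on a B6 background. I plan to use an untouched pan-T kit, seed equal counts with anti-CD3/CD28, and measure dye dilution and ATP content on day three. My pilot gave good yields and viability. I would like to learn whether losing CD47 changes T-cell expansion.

Untouched T-cell preparations can carry immature NK cells, and CD47-deficient spleens supply more of them. They escape kits that remove NK cells through CD49b, CD11b and B220 because they lack all three. Equal counts can thus shortchange your knockout wells of T cells, lowering ATP, while NK division, which is greater in knockouts, raises it.

I would proceed as follows.

1. Sample every preparation before adding dye. Block Fc receptors and stain for viability, CD3, CD4, CD8 and NK1.1, using whole spleen to place the NK gate. DX5 will miss these cells.
2. Compare CD3−CD4−CD8−NK1.1+ cells between genotypes as a percentage of live singlets.
3. Divide your target T-cell number by the CD3+ fraction to get the seeding count.
4. Repeat the panel on day three, scoring division only in NK1.1-negative CD4+ and CD8+ cells.
5. If carryover differs, sort CD4+ and CD8+ cells from both groups, recheck purity and repeat. This matters most for ATP, which cannot be gated.

Evidence for the carryover is limited and these remedies are untested, so check whether gating and sorting change your answer.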